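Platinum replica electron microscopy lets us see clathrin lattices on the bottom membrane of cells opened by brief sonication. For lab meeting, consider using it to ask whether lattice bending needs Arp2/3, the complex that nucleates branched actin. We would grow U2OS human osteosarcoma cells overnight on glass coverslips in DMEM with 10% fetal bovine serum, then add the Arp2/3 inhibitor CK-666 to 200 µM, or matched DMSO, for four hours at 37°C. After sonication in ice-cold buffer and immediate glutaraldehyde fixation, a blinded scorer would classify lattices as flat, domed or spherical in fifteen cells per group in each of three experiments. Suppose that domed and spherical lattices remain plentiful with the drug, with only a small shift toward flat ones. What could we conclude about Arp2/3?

Plentiful curved lattices could simply be structures that formed before the drug arrived. Coated pits normally turn over within a few minutes, however, so four hours spans many lifetimes. Leftovers would matter only if their departure were also blocked. Slower bending combined with slower scission could leave the proportions nearly unchanged, which means these images cannot establish a normal bending rate.

CK-666 is reversible, so bending might conceivably resume during sample preparation. Ice-cold buffer slows assembly, sonication removes the cytosol, and fixation follows immediately, leaving little opportunity for recovery. Sonication may also tear away some spherical pits, but that would not create an abundance of curved ones.

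The larger question is whether branching actually stops. Although 200 µM is a high dose, human Arp2/3 is a family of complexes containing either ARPC1A or ARPC1B. CK-666 blocks actin nucleation by ARPC1A complexes well but is much less effective against those containing ARPC1B. Both subunits can be present in U2OS cells, and their proportions in this culture are not given. The drug could therefore silence one pool while the other continues to build branches at clathrin lattices. If bending needed Arp2/3, that partial inhibition would produce a small shift toward flat lattices with many domes and spheres remaining. If bending were largely independent of Arp2/3, the counts could look identical. Blinding and replication cannot separate these explanations, and retraction of the cell edge would not prove inhibition at pits.

The supportable reading is only that curved lattices persist in CK-666. Arp2/3 may well be dispensable, but residual activity is a substantial risk, and this experiment clearly cannot exclude it as scored. A claim about requirement should wait for depletion of the shared subunit ARPC2, together with confirmation in the same replicas that branched filaments beside the lattices have disappeared. Abundant domes and spheres under those conditions would be good evidence that bending can proceed without the complex.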